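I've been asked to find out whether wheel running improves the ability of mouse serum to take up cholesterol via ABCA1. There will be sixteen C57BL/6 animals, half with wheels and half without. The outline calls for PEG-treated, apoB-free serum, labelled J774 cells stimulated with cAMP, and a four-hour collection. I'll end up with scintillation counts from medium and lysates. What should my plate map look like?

Four-fifths or more of the efflux to this kind of serum happens without cAMP, which adds two percentage points at most. A stimulated total therefore won't tell me what running does to ABCA1 acceptance.

So each mouse gets six wells, three pretreated with 0.3 mM cpt-cAMP for 16-18 hours and three without it. I also need serum-free and lipid-free apoA-I wells in both states on each plate. I'll troubleshoot if apoA-I barely responds, but a severalfold rise means induction worked, however flat the sera look.

For each well I'll compute 100 × medium / (medium + cells) and take off the corresponding blank. Then I'll subtract the unstimulated mean from the stimulated mean, leaving negatives in. My standard error is sqrt(s1²/n1 + s2²/n2), from the two standard deviations and well counts, with another such term inside the root for each blank.

I'll pilot this to see whether triplicates and eight mice per group can resolve a fraction of a point. My table will list both totals and the increment, and I'll judge running by the animals' increments.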